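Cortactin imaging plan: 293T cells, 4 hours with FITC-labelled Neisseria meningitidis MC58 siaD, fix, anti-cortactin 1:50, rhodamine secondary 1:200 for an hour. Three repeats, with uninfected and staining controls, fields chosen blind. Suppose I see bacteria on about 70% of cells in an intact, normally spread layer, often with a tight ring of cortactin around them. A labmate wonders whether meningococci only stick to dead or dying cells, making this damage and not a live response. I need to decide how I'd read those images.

The telling detail is that about 70% of cells carry bacteria while the layer stays intact and spread. For attachment to be limited to dead or dying cells, most of the culture would have to be dying. Dying 293T cells round up and detach readily, especially during washes, so that would be obvious beside the uninfected control. A tight cortactin ring also points to local, energy-dependent actin remodelling, whereas damage would tend to give diffuse staining or blebs. A few dead cells can't explain this pattern. With clean staining controls and agreement across the three repeats, I'll read the images as living cells recruiting cortactin to sites of meningococcal attachment.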